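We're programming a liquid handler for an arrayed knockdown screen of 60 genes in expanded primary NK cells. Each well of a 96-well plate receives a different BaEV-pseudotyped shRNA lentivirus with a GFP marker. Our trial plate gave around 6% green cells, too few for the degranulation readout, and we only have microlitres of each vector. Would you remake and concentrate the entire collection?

Before remaking anything, have the robot dispense more viscous medium. Concentrating vector yields less than proportional gains, while methylcellulose at 3 cP can lift reporter transduction some five- to eightfold. Your envelope suits this approach because NK cells carry its receptors.

Dilute a 3% stock of roughly 56 kDa methylcellulose in basal medium to 0.1–0.8%. At 37°C, each dilution's viscosity is approximately 0.69 cP times its capillary flow time relative to water. Select the 3 cP concentration by interpolating log viscosity. Higher viscosities sacrifice efficiency.

Program the stock fraction as that concentration divided by 3%, counting every addition, and equalise vector volumes with medium. Pipette the stock slowly. Each well should finish at 200 µL with 100,000 cells and 100 U/mL IL-2. Commercial enhancers would add only cost. Schedule a warm-medium wash at 24 hours.

The evidence is still slim, so first run control shRNA with and without polymer in matched donors. Nine days later, count viable green cells and check that degranulation is unchanged before committing the collection.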